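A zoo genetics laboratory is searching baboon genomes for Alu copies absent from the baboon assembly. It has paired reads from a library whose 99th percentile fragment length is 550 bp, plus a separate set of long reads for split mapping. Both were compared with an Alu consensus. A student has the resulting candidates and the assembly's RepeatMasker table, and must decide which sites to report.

**1. Which exclusion should be applied to every candidate?**

Remove anything within 200 bp of an annotation named 7SLRNA. Because Alu evolved from 7SL RNA, reads from 7SL genes and pseudogenes can pass for new Alu copies. RepeatMasker files these loci under srpRNA, so selecting SINE/Alu overlooks them. Few calls are affected, but they can distort a short list of apparent gene disruptions.

**2. Two candidates lie 300 bp from reference Alus and far from 7SL. One has only pair support, and the other has long, uniquely anchored split reads. Which stays?**

The second stays. Normal fragments of unusual length can reach an existing Alu and look discordant, so discard pair-only calls within one fragment length, here 550 bp. Split reads locate a junction whatever the fragment length, and masking them so widely would hide real insertions.

**3. How can the student tell whether these distances suit baboons?**

They are only starting values. For each evidence type, plot candidate density against distance to the nearest Alu and 7SL, pad until the excess vanishes, and count the known insertions sacrificed.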